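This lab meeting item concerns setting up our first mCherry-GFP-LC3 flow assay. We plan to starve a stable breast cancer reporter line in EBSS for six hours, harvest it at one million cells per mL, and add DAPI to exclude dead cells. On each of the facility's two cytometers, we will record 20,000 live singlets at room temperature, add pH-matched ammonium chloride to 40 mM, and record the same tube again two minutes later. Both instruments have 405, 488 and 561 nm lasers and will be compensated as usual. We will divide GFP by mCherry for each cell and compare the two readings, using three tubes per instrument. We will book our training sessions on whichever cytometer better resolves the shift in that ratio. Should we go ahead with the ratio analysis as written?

Your comparison depends on ammonium chloride producing a real shift within two minutes, so that is the first thing to check. Ammonia crosses membranes in seconds, and 40 mM should largely neutralise acidic compartments even when the solution is pH-matched. Intact GFP quenched in autolysosomes should then brighten while mCherry changes little, raising your ratio. Two minutes is too short for appreciable reporter accumulation, which would matter if you were measuring flux, but you only need an optical change for comparing instruments.

Could six hours of starvation leave too little GFP to recover? Some will have been degraded or denatured, which limits the shift, but continuing delivery should leave a recoverable pool. Cytosolic alkalinisation may add some brightness too. Both effects belong to the cells and apply on either cytometer.

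The other steps look harmless for this purpose. Ammonium can swell lysosomes and alter scatter, but substantial toxicity is unlikely so quickly. The added volume changes the event rate rather than fluorescence per cell. DAPI is excited at 405 nm, and the cells it stains brightly are excluded. Room temperature slows trafficking without preventing pH equilibration.

The division itself could mislead if mCherry were near zero or heavily contaminated by GFP. However, both instruments excite it separately at 561 nm, and normal compensation and reporter-positive gating cover this. Different detector gains rescale the ratio, but that factor cancels when you judge the shift against the width of the distributions, which is what resolving it means.

Yes, go ahead as written. I am fairly confident that you will see GFP/mCherry rise on both instruments, though less sure by how much. Book the one that separates the two readings more cleanly across your three tubes.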